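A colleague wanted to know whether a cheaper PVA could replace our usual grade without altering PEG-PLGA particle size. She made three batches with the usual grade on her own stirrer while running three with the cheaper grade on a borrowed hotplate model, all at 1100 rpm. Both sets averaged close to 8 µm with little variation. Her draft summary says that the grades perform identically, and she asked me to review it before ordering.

Calling the grades equivalent could overlook a real difference that the change of stirrer has canceled. Two models set alike can shift mean diameter by roughly a third, although evidence is too limited to predict this pair. Consistent batches share their machine's bias, and arguing that the speeds must be close does not establish equal agitation. She should make three batches with the cheaper PVA on her own stirrer, keeping the vessel, bar and needle, and compare batch means there. Until then, her summary should say that both grade and stirrer changed.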